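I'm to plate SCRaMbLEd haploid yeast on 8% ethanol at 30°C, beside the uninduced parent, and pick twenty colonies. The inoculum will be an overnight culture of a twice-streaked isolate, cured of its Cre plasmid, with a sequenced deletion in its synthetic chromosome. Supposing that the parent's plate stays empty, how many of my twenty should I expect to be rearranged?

This resembles a risky inference: cells undergo something harmful, multiply, and are assumed to bear the change. Any that lack it may take over, much as cells making heparan sulfate, of unknown origin, can overrun a hamster line supposed to lack that sugar.

In a freshly induced yeast culture, recombination's toll probably favours cells that escape it. Most ethanol survivors can then be unrearranged despite an empty control plate, which is why one selects for a heritable record of Cre activity and genotypes the colonies.

But that requires unrearranged cells in the flask. Mine will all descend from one purified cell with a verified deletion, and a haploid has no second copy from which to restore the missing DNA. I expect all twenty to carry it, and I'll plate and pick as planned.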